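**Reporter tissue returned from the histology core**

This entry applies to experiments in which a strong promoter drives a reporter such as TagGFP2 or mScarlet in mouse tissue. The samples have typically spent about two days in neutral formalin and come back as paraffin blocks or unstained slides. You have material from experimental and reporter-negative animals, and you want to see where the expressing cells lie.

These sections come from cells that accumulated a great deal of reporter before fixative, solvents and hot wax reduced its fluorescence. The remainder can still be visible, so take an hour to look before committing two days to antibodies.

1. Reserve adjacent sections, because you may need to stain them.
2. Heat sample and negative slides to about 60°C until just melted, then immerse in xylene for 3 minutes, twice, to remove leftover wax.
3. Pass through 95% ethanol, 75% ethanol and distilled water, allowing 3 minutes per bath, to prepare for aqueous mounting.
4. Mount in DAPI antifade without retrieval, since its heat can destroy the surviving fluorescence.
5. Image promptly by widefield at one exposure just below saturation, so that slides are comparable. Accept cellular signal above the control, and distrust objects bright in both red and green, which suggests autofluorescence.
6. Immunostain a reserve if signal is absent or uncertain, or dim cells must be counted, because darkness does not exclude expression.
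7. Validate each new reporter, tissue or processing schedule against antibodies on a known positive. Support comes from two reporters in lung, and other labs sometimes lose even strong signals.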